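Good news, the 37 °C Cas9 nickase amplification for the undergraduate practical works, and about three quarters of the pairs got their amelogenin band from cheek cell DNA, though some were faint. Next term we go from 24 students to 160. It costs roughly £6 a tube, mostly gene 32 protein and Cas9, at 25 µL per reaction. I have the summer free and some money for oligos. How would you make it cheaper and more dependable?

I'd drop to 10 µL reactions, which brings you to about £2.40 a tube and still fills a gel lane. Dispense 8 µL of master mix yourself and have students add 2 µL of DNA.

For reliability, start with the cheek preps, the likeliest source of variation. Rerun a few poor ones neat, diluted fivefold and spiked with purified human DNA. Rescue by dilution or a failed spike means inhibition, while rescue only by the spike means too little DNA. If they work neat, suspect student pipetting. A saline rinse, a visible pellet and Chelex extraction make a good standard, but compare it with an unboiled prep, since Cas9 needs double-stranded targets.

Spend the oligo money on three or four primers per side and a second guide pair, choosing whichever combination works on the least DNA with clean blanks. Vary how far the primers' 3′ ends run past the flap, aiming for a Tm above 50 °C for that overhang alone, since it is probably all that the first copied strands can pair with. Then titrate Cas9 complex against gp32 in twofold steps, staying one step above where bands fade. Expect more room to cut Cas9. If gp32 still dominates the bill, get a bulk quote, or purify it yourself if you have the facilities.

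Finally, rehearse with novices using the actual reagent lots, and prepare 20% extra. Give each bench a positive control and a blank, and run gels in another room, because carryover can spoil later sessions.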